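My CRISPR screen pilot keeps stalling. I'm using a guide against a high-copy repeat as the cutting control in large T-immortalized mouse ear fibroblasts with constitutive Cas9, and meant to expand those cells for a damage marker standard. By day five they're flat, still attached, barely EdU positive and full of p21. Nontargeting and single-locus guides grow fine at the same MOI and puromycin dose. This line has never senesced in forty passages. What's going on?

Most likely the guide is cutting so heavily that it has driven a senescence-like arrest. Constitutive Cas9 keeps attacking hundreds or thousands of sites, and large T only restrains p53, so this much damage can still induce p21 and stop cells in G2. Forty ordinary passages never tested that, and your healthy controls argue against virus or puromycin toxicity.

To check, stain for gamma-H2AX and measure DNA content, Mdm2 and Ccng1 alongside a single-locus guide. Heavy damage with 4N or greater DNA content fits, and raised Mdm2 and Ccng1 point to p53. Removing p53 probably won't rescue growth, since the chromosomes will still be broken.

I wouldn't try to expand these cells, because anything that grows out will probably have lost Cas9 or guide activity. Instead:

- For the damage standard, expand first, transduce, and harvest at about 48 to 72 hours. Fix coverslips or freeze single-use lysates from one large batch.
- For a renewable source, use inducible Cas9 and expand it uninduced, checking for leakiness.
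- For the screen's cutting control, use several single-site intergenic guides, and keep the repeat guide as a positive control for dropout.

If you only need a marker standard, 10 µM etoposide for an hour is simpler. Fix your current cells too, as they make a useful persistent damage sample.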